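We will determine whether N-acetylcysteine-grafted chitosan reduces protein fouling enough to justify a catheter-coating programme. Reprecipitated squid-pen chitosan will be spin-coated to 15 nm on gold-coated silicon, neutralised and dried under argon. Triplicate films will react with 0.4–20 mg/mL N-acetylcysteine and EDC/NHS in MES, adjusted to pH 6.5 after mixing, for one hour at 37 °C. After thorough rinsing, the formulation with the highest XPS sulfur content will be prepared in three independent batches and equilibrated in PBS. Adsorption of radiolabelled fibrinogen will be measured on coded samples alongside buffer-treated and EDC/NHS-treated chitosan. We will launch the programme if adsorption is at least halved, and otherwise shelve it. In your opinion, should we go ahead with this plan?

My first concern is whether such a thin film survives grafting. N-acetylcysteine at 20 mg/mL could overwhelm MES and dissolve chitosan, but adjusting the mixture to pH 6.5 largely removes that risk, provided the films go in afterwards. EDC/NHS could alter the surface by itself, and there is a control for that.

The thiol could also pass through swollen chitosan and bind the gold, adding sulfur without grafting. Would the chitosan stay attached while that happened? It is just 15 nm thick and held by adsorption alone, so each patch of gold taken by thiol is a patch the polymer no longer grips. With a large excess of thiol for an hour at 37 °C, partial detachment is a real risk even at the right pH.

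XPS sees roughly the top 10 nm, so an intact film should show almost no gold, whereas a stripped area would show both the metal and its bound sulfur. Choosing the highest sulfur could thus mean choosing the greatest coating loss, and the fibrinogen result would say little about grafted chitosan on a catheter.

I would not go ahead on that rule. I would first measure dry thickness and Au 4f across the series, rejecting any condition with thinning or more gold relative to the buffer control, or with gold thiolate. Only then would I rank the surviving films by sulfur near 164 eV and test the lowest concentration at which it plateaus.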